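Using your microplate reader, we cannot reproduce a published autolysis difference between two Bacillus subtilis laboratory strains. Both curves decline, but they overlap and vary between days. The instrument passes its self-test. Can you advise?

The likeliest cause is variation in how the cells are grown and handled, which strongly affects B. subtilis autolysis. With a passed self-test and declining curves, a reader fault is unlikely. I would check these in order.

1. Match the growth stage. Use the paper's medium and harvest point, or try an OD600 of 0.5 to 0.6 if none is given. Start from fresh colonies, allow at least four doublings in well-aerated flasks, and harvest each strain by OD, since their growth rates may differ.

2. Standardise the handling. Chilling or oxygen starvation can trigger lysis, so a waiting pellet may already be under way. Keep washes brief and identical, resuspend to the same OD, and start reading within a fixed few minutes.

3. Match the lysis conditions. Buffer, pH, salt and trigger all matter, and a difference seen with azide may not appear with detergent. If details are missing, 50 mM Tris-HCl at pH 7.5 with 0.05% Triton X-100 at 37 °C is a reasonable start. Reduce the Triton if both strains lyse very quickly. Include wells without it too, since detergent permeabilises the membrane and could mask a difference that depends on it.

4. Rule out plate effects. Use 200 µL per well, prewarm the plate and lid, avoid outer wells and bubbles, and shake before each reading. Read every five minutes for three to four hours.

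5. Verify the strains. Stocks with the same name can differ between laboratories, so return to the original vials and confirm the relevant genotype by PCR or sequencing.

The quickest diagnostic is to split each suspension between the plate and a shaken flask sampled into cuvettes. Separation only in cuvettes implicates plate conditions, while overlap in both points to preparation or strains.

Run both strains together on three separate days, plot blank-corrected OD as a percentage of its starting value, and compare times to 50% loss, as endpoints can hide rate differences. If they still overlap, request the authors' isolates and full protocol, since the difference may not hold in your stocks.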